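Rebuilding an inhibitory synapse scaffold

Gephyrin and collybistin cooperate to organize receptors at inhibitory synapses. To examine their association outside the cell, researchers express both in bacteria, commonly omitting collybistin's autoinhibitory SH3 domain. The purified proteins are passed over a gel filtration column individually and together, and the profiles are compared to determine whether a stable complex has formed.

Gephyrin's purification peaks differ in their ability to assemble. Its higher oligomers, near 1.2 MDa, carry SH3-lacking collybistin into the void, apparently above 5 MDa. The customary trimer pool needs brain lipids to do so, and oligomers with lipids perform best.

Therefore, pool the peaks separately and assay each with and without Folch I lipids dissolved in 1% dodecyl maltoside. Incubate proteins and lipid, each near 17 µM, on ice for 30 minutes, then centrifuge and chromatograph, keeping 0.01% detergent in lipid runs. Compare each mixture with its individual proteins under identical conditions.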